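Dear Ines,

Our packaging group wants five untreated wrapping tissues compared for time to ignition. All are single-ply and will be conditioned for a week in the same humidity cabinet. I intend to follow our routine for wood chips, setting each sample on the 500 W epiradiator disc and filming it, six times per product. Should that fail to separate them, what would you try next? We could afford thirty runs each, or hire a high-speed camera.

Dear Colleague,

Most people would first blame uneven dampness from storage, but your shared cabinet takes care of that.

I would question carrying an exposure suited to bulky specimens over to very slight ones. The less there is to heat, the sooner it responds, until the whole event fits inside the act of loading it. Beyond that point, extra repeats and finer clocks mainly describe the loading.

A sheet of tissue is far thinner than a wood chip, so I suspect that all five products will catch as they land. You could spend the budget and still conclude, wrongly, that they are interchangeable. Film a few trial pieces to see whether flame arrives before your forceps are clear.

If it does, reduce the heating before buying anything. Fine grass leaves have this very difficulty: direct contact with a 500 W disc can light them instantly, so no delay is left to compare. On a 2-mm wire mesh about 1 cm higher, where a thermocouple reads 370–400 °C, they take around 1–4 s. Paper may need a different height, so pilot your lightest and heaviest tissues at equal sample mass. Move the mesh up if ignition is still immediate, or down if they merely smoulder. When both flame and the faster delay spans many frames, lock the geometry and estimate your replication from those runs.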